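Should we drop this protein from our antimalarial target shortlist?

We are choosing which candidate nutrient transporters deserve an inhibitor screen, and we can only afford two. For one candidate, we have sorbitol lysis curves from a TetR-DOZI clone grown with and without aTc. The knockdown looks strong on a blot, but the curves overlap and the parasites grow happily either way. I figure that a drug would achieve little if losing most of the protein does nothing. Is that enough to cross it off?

Overlapping curves arise when both cultures transport normally, but also when both are defective. Tagging or incomplete rescue can impair a clone on aTc while rich medium keeps it growing, so don't drop the candidate yet.

Run the stage-matched, unmodified parent alongside your clone, each with and without aTc. Take permeability as 1/(lysis half-time), and divide each clone value by the corresponding parental value. If both fractions are low, your comparison cancelled a real defect, and the protein may matter considerably. If both approach one, leftover protein might suffice, so test a knockout before deciding.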